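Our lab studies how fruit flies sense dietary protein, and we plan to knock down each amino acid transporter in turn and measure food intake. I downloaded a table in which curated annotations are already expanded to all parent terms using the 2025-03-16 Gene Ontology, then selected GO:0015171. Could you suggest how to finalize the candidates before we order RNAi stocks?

Rebuild the list before ordering. That ontology version treats glutamate-gated ion channels (GO:0004970) as a kind of amino acid transporter, although their cargo is inorganic ions. Flies use such receptors at the neuromuscular junction, so a knockdown could reduce feeding simply by impairing movement. Curation of the individual genes does not catch a wrong relationship between terms.

1. Download direct annotations. Your expanded table may already credit the receptors with GO:0015171 itself.
2. List that term and its is_a descendants, with the fly genes assigned to each.
3. Read the definitions of all terms with genes. This is the decisive step: accept a term only if it implies that an amino acid passes through the membrane.
4. Trace rejected terms upward to where the classification goes wrong, and drop that branch. Here that includes GO:0004970 and all terms below it.
5. Select genes annotated to what remains, even if they also have an excluded annotation.
6. Sort the candidates by family and domain. Known carriers such as slimfast should be present, and any remaining glutamate receptor deserves a look at its supporting annotation.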